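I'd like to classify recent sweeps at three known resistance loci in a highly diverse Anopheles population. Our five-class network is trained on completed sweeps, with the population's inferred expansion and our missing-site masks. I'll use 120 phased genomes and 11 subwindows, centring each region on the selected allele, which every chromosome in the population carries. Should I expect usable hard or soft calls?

Population growth often distorts these scans, but yours is built into the simulations. I would next ask whether the targets come in a form the detector never learned, since unfamiliar forms can lack the features it needs.

At resistance loci, that form is often an unfinished sweep. Networks like yours can call centred partial hard sweeps mostly linked, and rarely soft, probably because they resemble sweep flanks. Labs' results are mixed, so people with unfixed alleles should test whether partial classes and their linked counterparts recover them.

Your alleles, though, are on every chromosome. These sweeps are complete, which is exactly what the network was taught, so extra classes have nothing to recover here. Expect hard or soft calls, subject to its ordinary error rate. Run the five-class model as planned, and check that rate in your usual held-out confusion matrix when reporting the calls.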